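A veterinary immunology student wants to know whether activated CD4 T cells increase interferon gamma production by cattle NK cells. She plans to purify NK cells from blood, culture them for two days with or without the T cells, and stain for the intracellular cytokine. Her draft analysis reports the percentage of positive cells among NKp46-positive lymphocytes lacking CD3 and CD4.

Which detail would catch a specialist's eye? The NK cells share wells with activated T cells. Human NK cells can gain CD3 and dim CD4 this way, so her exclusions risk discarding genuine NK cells, probably those that touched T cells.

How should she identify them? She should load purified NK cells with a tracking dye before combining cultures, then measure cytokine in all live, dye-positive singlets without either exclusion.

Does this happen in cattle? The evidence comes from a few human donors, so she should count how many dyed NKp46-positive singlets her draft gate rejects.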